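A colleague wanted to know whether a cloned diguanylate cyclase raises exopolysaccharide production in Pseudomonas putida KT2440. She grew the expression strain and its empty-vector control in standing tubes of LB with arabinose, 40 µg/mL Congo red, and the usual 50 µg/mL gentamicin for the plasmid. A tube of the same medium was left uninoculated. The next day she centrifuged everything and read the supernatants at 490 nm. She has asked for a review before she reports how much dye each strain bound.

A supernatant reading counts all dye that leaves solution as bound, whatever removed it. Gentamicin can precipitate Congo red, and the precipitate spins down with the cells, so her readings cannot separate polysaccharide binding from an effect of the medium.

Her uninoculated tube does not reliably correct this. Precipitation leaves less soluble dye with which to detect a difference, and cells may alter how much precipitates. The evidence in liquid LB is only qualitative, but her medium has enough antibiotic in principle to pair with all the dye. She should repeat the experiment with no gentamicin in any assay tube, as follows.

1. Keep gentamicin in the overnights, then pellet the cells and resuspend them in plain LB.
2. Start both strains at OD600 0.05 in antibiotic-free LB with arabinose and 40 µg/mL Congo red.
3. Include uninoculated dye medium and a dye-free culture of each strain, all lacking gentamicin.
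4. Incubate the tubes together without shaking. Disrupt any pellicles, spin at 14,000 × g for five minutes, and read the supernatants at 490 nm against LB.
5. Calculate percent bound as 100 × [1 − (S − B)/C], where S is the sample reading, B is its dye-free counterpart, and C is the uninoculated dye medium. Normalize to biomass if the strains grow differently.

She should also incubate and spin sterile dye medium with and without each additive. A red pellet or lower absorbance reveals interference, and her final medium should show neither.

Finally, she should plate dispersed endpoint cultures with and without gentamicin and divide the selective count by the nonselective count. Plasmid loss would tend to understate the cyclase's effect. Substantial or unequal loss calls for a shorter incubation, an integrated construct, or a marker whose antibiotic passes the sterile test.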